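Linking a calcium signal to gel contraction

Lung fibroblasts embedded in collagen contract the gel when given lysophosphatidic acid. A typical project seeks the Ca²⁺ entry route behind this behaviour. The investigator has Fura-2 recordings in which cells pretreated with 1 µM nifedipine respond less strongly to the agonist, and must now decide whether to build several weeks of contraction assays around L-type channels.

Before committing, confirm that about 50 mM KCl, replacing equimolar NaCl, evokes Ca²⁺ entry. Without it, L-type involvement in agonist-responsive cells is doubtful. If entry occurs, record two untreated minutes and the complete five-to-ten-minute nifedipine wash-in before any agonist, alongside vehicle. Limited evidence indicates that nifedipine itself can raise fibroblast Ca²⁺, so unobserved pretreatment may imitate block by lifting the baseline or draining stores. A rise above the pre-drug level, beyond vehicle and noise, disqualifies the drug. Proceed only when a blocker that is inactive alone reduces both responses.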